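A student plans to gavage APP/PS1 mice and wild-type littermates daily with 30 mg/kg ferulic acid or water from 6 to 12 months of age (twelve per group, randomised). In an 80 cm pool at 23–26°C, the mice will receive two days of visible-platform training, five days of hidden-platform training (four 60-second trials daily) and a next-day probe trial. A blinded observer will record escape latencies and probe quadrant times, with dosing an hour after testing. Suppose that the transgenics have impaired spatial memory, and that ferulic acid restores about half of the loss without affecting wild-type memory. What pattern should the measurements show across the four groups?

I start from the maze's origin in rats, which swim readily, see the cues and want to escape. Mice float and chill more easily, but a small pool, 60-second trials and water at 23–26°C suit them reasonably well.

Could swimming or motivation masquerade as memory here? To explain a latency gap of, say, 50%, transgenics would need to swim roughly a third slower or float extensively. That is unlikely in APP/PS1 mice at this age, and it should show during visible-platform training, as would poor vision. Probe quadrant preference also depends little on speed. Dosing after testing makes an acute drug effect unlikely, and all groups share the gavage stress.

I therefore expect similar visible-platform latencies in all four groups by the second day. During hidden-platform training, both wild-type groups should improve quickly and overlap, water-treated transgenics should improve most slowly, and treated transgenics should fall between them. Probe results should follow the same order: as a rough illustration, 45% of time in the target quadrant for both wild-type groups, 27% for water-treated transgenics and 36% for treated transgenics, against chance at 25%. The benefit should appear only in transgenics, as a partial rescue.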